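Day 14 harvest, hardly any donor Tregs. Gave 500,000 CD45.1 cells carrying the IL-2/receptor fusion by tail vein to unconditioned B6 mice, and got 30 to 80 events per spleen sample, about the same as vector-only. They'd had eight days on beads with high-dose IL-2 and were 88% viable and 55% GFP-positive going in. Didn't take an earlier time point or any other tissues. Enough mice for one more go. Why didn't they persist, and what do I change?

My best bet is poor engraftment. Unconditioned B6 mice have a full Treg compartment, and 500,000 cultured cells often leave barely detectable numbers. Abrupt withdrawal from high-dose IL-2 probably added to the loss. The fusion may also signal too weakly, but with both groups near the floor, you can't tell yet.

Before using more mice, remove the beads, wash, and culture both groups without IL-2. Measure pSTAT5 after an overnight rest and GFP-positive survival over four days, with added IL-2 as a positive control. If the fusion gives no advantage, check surface expression and fix the construct first. Try other linkers and include a weaker IL-2 variant, since a potent ligand can signal poorly once tethered.

If it passes, I'd make these changes:

- Transfer 1 to 2 million bead-free cells, ideally after five or six days of culture, and confirm Foxp3.
- Give about 4 to 5 Gy the day before, if your protocol allows. If persistence without conditioning is the claim, skip this and use 2 to 3 million cells.
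- Harvest a few mice on day 3 and the rest on day 14, including lymph nodes. Low early numbers suggest failed delivery or early death, while a later decline suggests poor maintenance or rejection.
- Enrich for CD4 cells and acquire most of the sample with counting beads.

Leave the GFP-negative cells in as internal competitors. A rising GFP-positive fraction only in the fusion group shows an advantage despite variable engraftment.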